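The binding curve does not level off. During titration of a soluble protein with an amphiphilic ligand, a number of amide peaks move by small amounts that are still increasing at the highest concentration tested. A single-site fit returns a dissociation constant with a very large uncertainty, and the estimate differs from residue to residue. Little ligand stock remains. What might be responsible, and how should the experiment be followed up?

The most likely explanation is weak or nonspecific binding. Small, nearly linear shifts cannot define both the affinity and the maximum shift, so fitted constants scatter even when there is only one site. Next comes ligand self-association: above the critical micelle concentration (CMC), added ligand mostly forms micelles, and a single-site model no longer applies. Drift in pH or cosolvent can also mimic binding.

Start with checks that cost no ligand. Measure the final sample's pH, titrate matching solvent into fresh protein, and compare your concentrations with the CMC. If the blank reproduces the shifts, subtract it and match the buffers in future. Then map the shifts onto the structure. A compact patch with straight peak trajectories suggests one weak site, whereas scattered shifts or curved paths suggest several binding modes. General broadening points to micelle association or aggregation.

If there is a patch, fit those residues globally with one dissociation constant. Spend the remaining ligand on one small sample, about 160 µL of 30 to 50 µM protein in a 3 mm tube. Start at the highest ligand concentration that remains monomeric, then dilute with protein at the same concentration so that every point reuses the ligand.

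If there is still no curvature, report the dissociation constant as exceeding the highest monomeric concentration tested, and try a more soluble, shorter-chain analogue.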